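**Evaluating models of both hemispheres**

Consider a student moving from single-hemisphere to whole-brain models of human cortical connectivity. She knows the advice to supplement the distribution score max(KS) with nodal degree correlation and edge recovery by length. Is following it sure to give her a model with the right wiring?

No. These measurements expose misplacement whatever its cause, but do not repair it. Good max(KS) scores occur in whole-brain models that misplace hubs and miss most long within-hemisphere edges, because the score ignores location. Some models nevertheless recover interhemispheric edges well, so count those separately.

She should correlate model and real degrees across nodes, and report recovered and false edge fractions below 30, at 30–90 and above 90 mm. After benchmarking against smoothed random features and pairs of people, she should describe any well-scoring model with poor placement as matching distributions only.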